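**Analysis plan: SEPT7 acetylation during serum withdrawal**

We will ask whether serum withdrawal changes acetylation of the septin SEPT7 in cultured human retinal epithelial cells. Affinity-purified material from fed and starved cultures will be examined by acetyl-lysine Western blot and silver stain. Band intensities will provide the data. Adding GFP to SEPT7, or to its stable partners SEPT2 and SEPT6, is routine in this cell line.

**Choice of bait.** We will tag SEPT6 and measure the untagged SEPT7 that purifies with it. Tagging SEPT7 would be more direct, but could alter the quantity we want to measure. In budding yeast, the septin Shs1 gives a much weaker acetyl-lysine signal with C-terminal GFP or triple-HA than without a tag. That effect is not established for human SEPT7, but tagging a partner costs us no extra work.

**Band assignment.** Complexes will be captured on anti-GFP beads, washed cold, and run on a gel that separates SEPT7 from neighboring subunits. A pulldown from SEPT7-depleted cells, together with a SEPT7 antibody, will establish which band to measure.

**Calculation.** Each eluate will be split between the blot and the silver stain, with loadings in the linear range of both. We will divide the background-subtracted acetyl-lysine signal by the stained amount of SEPT7, so that a change in recovery is not read as a change in modification.

**Primary outcome.** We will divide the starved ratio by the fed ratio within each biological replicate, and report this as the fold change in acetylation of SEPT6-associated SEPT7.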